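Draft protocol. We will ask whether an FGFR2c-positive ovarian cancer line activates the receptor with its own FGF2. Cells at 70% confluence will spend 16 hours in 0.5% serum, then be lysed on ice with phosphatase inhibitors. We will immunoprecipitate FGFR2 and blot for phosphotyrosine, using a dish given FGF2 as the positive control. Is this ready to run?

Comments. Losing phosphate during lysis is the familiar danger, but your ice and inhibitors address it.

My concern is that you change the cells' living conditions just before asking what they normally do. Cells adjust to treatment, and the assay then records the adjustment. Primary blood vessel cells, for instance, often express plasmids poorly, probably because the incoming DNA sets off defences that suppress it.

Your overnight incubation could likewise shut down what you hope to detect. Untreated cells would give a faint band, the positive control would work because it brings its own ligand, and you would wrongly report no loop.

In endometrial cancer cells, starvation can lower both FGF2 and basal receptor phosphorylation, the first probably causing the second. The evidence is thin, and laboratories using other cells see FGF signalling persist, so for your line this is a suspicion to test. Revise as follows.

1. Give the main dishes fresh 10% serum for the 16 hours, keeping 0.5% for comparison.
2. In each arm, finish with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib to inhibit FGFR, or both, all with 5 µg/mL heparan sulfate.
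3. Measure FGF2 in unstimulated cells from both arms. Distrust a starved negative if it drops.
4. Confirm any full-serum signal by FGF2 knockdown, since serum may supply activators.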